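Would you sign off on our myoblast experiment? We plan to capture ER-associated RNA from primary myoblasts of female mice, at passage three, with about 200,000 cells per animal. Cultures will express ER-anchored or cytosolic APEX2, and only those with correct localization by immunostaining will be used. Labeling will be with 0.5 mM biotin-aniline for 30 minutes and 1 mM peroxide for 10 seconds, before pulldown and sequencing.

Misplaced enzyme is the first thing most reviewers would raise in primary cells, and your staining requirement meets it. I am more interested in the pairing of scarce material with a dose whose authority comes from measuring something different. Settings passed between assays often work well enough to escape questioning, while recovering much less than they could.

For APEX2, 0.5 mM became standard through protein labeling. If it restricts RNA capture in myoblasts, you will spend each animal's cells on a sparse library and overlook less abundant ER transcripts.

It does restrict capture in HEK293T cells. There, 5 mM biotin-aniline gives more RNA even with a 10-second pulse, remains spatially specific, and is barely toxic on its own. Biotin-phenol at that concentration brings in much more off-target RNA, so the two aren't interchangeable. The direct evidence on dose is for the L242F variant, so a gain with your enzyme and cells is only a suspicion.

I'll sign off after one pilot. Split a culture between 0.5 and 5 mM biotin-aniline for 30 minutes at 37°C, keeping probe-only wells to check viability. Pulse, quench and extract, then measure percent recovery of a secretory mRNA and nuclear Xist by RT-qPCR. If the first rises and its ratio to the second doesn't fall, use 5 mM for both the ER and cytosolic cultures.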